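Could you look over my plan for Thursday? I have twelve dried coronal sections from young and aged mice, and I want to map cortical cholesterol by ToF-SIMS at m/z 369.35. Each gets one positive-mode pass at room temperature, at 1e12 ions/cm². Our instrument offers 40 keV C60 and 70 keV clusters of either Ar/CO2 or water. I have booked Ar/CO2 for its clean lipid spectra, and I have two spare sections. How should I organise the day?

A quick Ar/CO2 run could show an almost empty cortex where there is plenty of cholesterol. That beam breaks fewer molecules, but counts also depend on how much each impact ejects and ionises. Under your conditions, expect even the harsher 40 keV C60 to give more m/z 369.35.

Since you need grey matter, change the booking to start with water, which enhances ionisation. Cluster size is beam energy divided by the product of target energy per mass and constituent mass, so use 70,000/(0.20 × 18), or roughly 20,000 molecules.

Spend the morning on the spares, giving each beam fresh tissue at the same dose. Calculate counts/(dose × area), averaging about five areas in cortex and five in corpus callosum. This check matters because the evidence is limited and labs disagree about C60, which may give the strongest signal or nearly miss grey matter.

Then image both age groups with one beam that shows cholesterol throughout. Favour water for comparing abundance, as it appears less prone to matrix effects. Recheck the choice if you change polarity.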